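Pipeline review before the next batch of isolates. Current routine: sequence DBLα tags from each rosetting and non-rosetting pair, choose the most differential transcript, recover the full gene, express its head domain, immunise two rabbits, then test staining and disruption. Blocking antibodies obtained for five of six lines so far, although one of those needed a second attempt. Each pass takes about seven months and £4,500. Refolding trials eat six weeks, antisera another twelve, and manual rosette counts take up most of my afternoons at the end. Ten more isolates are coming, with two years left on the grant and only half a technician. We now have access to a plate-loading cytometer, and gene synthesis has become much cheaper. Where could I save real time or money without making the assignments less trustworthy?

Your biggest saving is to run the isolates in two overlapping batches, since ten sequential passes would take nearly six years.

First, test the new isolates against your existing antibodies. Some rosetting variants cross-react, and staining plus disruption, backed by the transcript sequence, could spare an immunisation.

Keep your selection rule where one enriched transcript dominates. Where several are abundant and enriched, pursue them in parallel, including any also present in the non-rosetting partner. The most differential can be a passenger, possibly displayed alongside the adhesin, so its antibodies stain without disrupting. This seems uncommon, but an extra antigen costs less than another seven-month pass.

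Order codon-optimised constructs together, using your successful domain boundaries. Try small-scale soluble expression in a disulphide-promoting E. coli strain alongside your best refolding condition, and cap this at two weeks. Outsource failures for secreted mammalian or insect expression. Keep checking monomer content before immunising, and test each protein for red cell binding by flow, as a poor antigen wastes three months.

Move staining and rosette counts to the cytometer, using a DNA dye and labelled uninfected cells to detect mixed aggregates. Shear and settling can distort results, so validate against blinded microscopy on your existing lines across an antibody titration. Then count manually only to confirm each final assignment.

Keep both rabbits, the pre-immune controls and the non-rosetting partners. Rapid immunisation schedules may weaken blocking responses, so instead test an intermediate bleed and finish early if it works. Freeze selected parasites while waiting to spare your technician, and aim to have all antigens injected by month twelve, leaving room for a couple of repeats.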